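Two cartridges collect different surfactants from seawater, and each extract gets its own vial. Pool them, and negatively charged surfactants conceal positively charged ones from the measuring dye, probably by pairing with them.

A protein purified from bacteria can likewise seem unable to bind DNA until the RNA accompanying it is digested. The RNA probably occupies the binding site. In each case, one component of a sample prevents another from showing itself.

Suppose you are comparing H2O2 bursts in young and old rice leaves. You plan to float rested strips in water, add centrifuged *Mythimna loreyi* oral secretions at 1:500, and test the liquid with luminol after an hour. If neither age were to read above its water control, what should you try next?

An unfractionated mixture is entering the detection step, so a missing signal could reflect masking.

| Case | Sought | Accompanying material | False conclusion |
|---|---|---|---|
| Seawater | Positive surfactants | Negative surfactants | None are present. |
| Protein | DNA binding | Bacterial RNA | It cannot bind. |
| Rice | H2O2 | Small molecules in secretions | Neither age responds. |

Crude secretions suppress luminol's glow even at this dilution and can make a real burst invisible. A larger dose adds inhibitor, while a smaller one weakens the stimulus. Unlike RNA, this inhibitor is unidentified, so there is no obvious enzyme to remove it, but separation by size works.

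Dialyze unheated secretions in 3.5 kDa tubing and save the contents, noting that small elicitors may be lost. Check without tissue that the preparation gives nearly the same response to added 2 µM H2O2 as water does. Then repeat both leaf ages at 1:100, subtracting the starting value from readings at one, three and five hours.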